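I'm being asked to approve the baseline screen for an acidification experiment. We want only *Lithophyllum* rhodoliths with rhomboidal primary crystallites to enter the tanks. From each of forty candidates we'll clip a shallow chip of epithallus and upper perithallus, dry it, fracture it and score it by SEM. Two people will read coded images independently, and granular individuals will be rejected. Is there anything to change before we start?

The usual objection to scoring shapes by eye is observer bias, but coded images and independent readers deal with that. What bothers me is that a superficial sample decides the fate of the whole individual. If a trait shows poorly in the part that is easiest to reach, both readers can describe the sample correctly and still misclassify its owner.

These chips contain just the tissues in which *Lithophyllum* plates can be hard to recognise. Perithallial crystallites often look like ragged grains, and epithallial walls are only occasionally convincing. Recrystallization might be responsible, but that hasn't been shown. We could reject many suitable rhodoliths, and believe that our stock contains two crystal types when it has one.

The score should come from the hypothallus, where the plates tend to be regular. I'll ask for a narrow wedge reaching the basal cells, or deep enough to include a buried conceptacle with secondary hypothallus over its roof. The readers should get face-on views of the outermost wall between adjacent filaments, from several cells, and look for packed rhomboids about 0.3–0.4 µm across.

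The evidence is slim and other groups' results are inconsistent, so before cutting all forty I'll compare shallow and hypothallial walls in a few spare rhodoliths. In the screen itself, hypothallial rhomboids will qualify an individual whatever its perithallus shows. A wedge with only irregular grains and no hypothallus will be marked undetermined and resampled.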